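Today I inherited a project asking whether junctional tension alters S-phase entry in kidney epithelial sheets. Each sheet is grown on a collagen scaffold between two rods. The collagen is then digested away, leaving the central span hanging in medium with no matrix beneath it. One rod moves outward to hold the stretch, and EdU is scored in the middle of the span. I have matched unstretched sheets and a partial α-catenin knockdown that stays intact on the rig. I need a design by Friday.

My first question is what carries the load. On a coated elastic membrane, strain reaches cells through matrix adhesions and can switch on focal adhesion kinase (FAK), even if those adhesions barely stain. The resulting push toward proliferation can conceal inhibition from junctions. On that kind of rig, I would inhibit FAK before and during stretch, including in the knockdown groups.

Here, the cells I score have no matrix under them. Force passes from neighbor to neighbor, so there is no substrate pulling on matrix adhesions to create that competing signal. I can go ahead with the straightforward comparison and leave out the inhibitor.

I will run stretched and unstretched sheets together, with control and α-catenin knockdown, keeping digestion and labeling times identical. For each condition, I will divide the stretched EdU fraction by the unstretched fraction and compare log ratios over at least four independent preparations. A response that weakens with knockdown would point to adherens junctions.

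Labs have reported mixed effects of junctional load, including faster growth, so I will test for a change in either direction.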